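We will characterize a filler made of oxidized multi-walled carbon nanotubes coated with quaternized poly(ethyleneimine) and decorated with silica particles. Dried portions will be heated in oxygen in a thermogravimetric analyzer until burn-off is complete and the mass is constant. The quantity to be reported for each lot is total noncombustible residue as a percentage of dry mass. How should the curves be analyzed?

The mass left after complete combustion doesn't depend on the order in which polymer and carbon burn. Order matters when early loss is read as polymer loading: tubes with this coating lose much more below 400 °C in oxygen than the blank and nitrogen-derived polymer explain, probably because some carbon burns early. We need only the final residue, so the ordinary calculation applies:

Residue wt% = 100 × final mass/initial dry mass

We will read the final plateau and report that percentage, which covers silica and any other ash, for every lot.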